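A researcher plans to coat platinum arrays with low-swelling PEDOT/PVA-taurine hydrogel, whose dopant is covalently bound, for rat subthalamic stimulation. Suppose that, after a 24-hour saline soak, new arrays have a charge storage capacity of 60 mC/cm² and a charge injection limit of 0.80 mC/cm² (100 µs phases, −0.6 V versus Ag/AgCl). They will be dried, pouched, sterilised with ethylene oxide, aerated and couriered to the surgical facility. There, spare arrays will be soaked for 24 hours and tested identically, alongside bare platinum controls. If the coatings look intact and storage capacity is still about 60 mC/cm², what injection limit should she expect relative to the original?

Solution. Start with what each measurement requires. Storage capacity comes from a slow voltage sweep, which gives ions seconds to reach PEDOT throughout the coating. The injection limit counts only charge accessible within 100 µs before the electrode reaches −0.6 V. Here that is 0.80 out of 60 mC/cm², or about 1.3%, so the total could survive while the rapidly accessible portion changes considerably.

Loss of dopant or polymer is the first candidate. The sulfonate groups are tethered to the PVA and cannot readily wash out during either soak. Intact coatings with unchanged capacity also argue against substantial flaking in transit. Ethylene oxide could react with groups in the hydrogel, but extensive damage to PEDOT itself should have reduced capacity too. Neither explanation predicts much change.

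The water is harder to account for. The original values describe a hydrated network, which is then dried, warmed in humid sterilant and stored dry. As PVA chains draw together, they can form hydrogen bonds and small crystallites that saline at room or body temperature does not readily undo. A low-swelling gel has little spare water space, so even after 24 hours it may return with narrower ion pathways. A slow sweep would still reach nearly all the PEDOT, whereas a short pulse would load a smaller portion and reach the voltage limit sooner. Bare platinum controls can expose differences between the test rigs, but have no network to collapse.

She should therefore expect a lower injection limit, with roughly 0.5 mC/cm², or about two thirds of the original, as a planning figure. That number is a judgement, since the stated values cannot determine it. I am moderately confident of the direction and much less sure of the size, because full rehydration remains possible. She should set stimulation currents from the voltage transients of the sterilised spares.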